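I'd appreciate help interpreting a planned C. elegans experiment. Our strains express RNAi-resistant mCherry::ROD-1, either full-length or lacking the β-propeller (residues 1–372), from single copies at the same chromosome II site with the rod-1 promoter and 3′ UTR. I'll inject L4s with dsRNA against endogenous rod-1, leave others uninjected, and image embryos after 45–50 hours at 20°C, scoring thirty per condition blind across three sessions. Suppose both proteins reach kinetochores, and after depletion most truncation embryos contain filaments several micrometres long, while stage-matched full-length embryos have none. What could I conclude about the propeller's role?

Your strains share the tag, depletion and embryonic stage, and kinetochore localisation argues against gross misfolding of either protein. Since assembly depends on concentration, could the truncation simply be more abundant? Matching the copy number, insertion site, promoter and 3′ UTR should make synthesis similar, so a large excess would require the deletion to stabilise ROD-1 substantially. Removing a folded domain more often does the opposite, and a large excess would be evident in your mCherry images. Abundance is therefore an unlikely explanation for long filaments in most embryos versus none.

You could reasonably conclude that the β-propeller normally restrains ROD-1 assembly into filaments in embryos, and is not itself needed to build them.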